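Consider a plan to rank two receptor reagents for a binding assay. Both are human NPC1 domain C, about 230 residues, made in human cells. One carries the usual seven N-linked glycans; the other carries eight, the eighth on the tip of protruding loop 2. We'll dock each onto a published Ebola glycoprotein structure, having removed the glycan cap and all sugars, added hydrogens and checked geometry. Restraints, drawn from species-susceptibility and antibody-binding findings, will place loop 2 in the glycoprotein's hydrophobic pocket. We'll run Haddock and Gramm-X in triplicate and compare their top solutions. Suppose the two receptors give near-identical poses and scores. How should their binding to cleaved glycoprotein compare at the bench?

Before trusting that tie, we have to ask whether the models still contain the difference between the reagents. Removing the sugars leaves two almost identical proteins, and our restraints push both into the same pocket. Matching poses and scores are therefore nearly guaranteed, however many runs or programs we use.

Stripping the seven shared glycans is tolerable, since the normally glycosylated receptor binds cleaved glycoprotein. The eighth is different because it sits on the very tip that must enter the hydrophobic pocket. Even the core of an N-linked glycan is five sugars, roughly 900 Da, and it is bulky and hydrophilic. Attached at a buried position, it has nowhere to swing out of the way. Our human cells will add that sugar, although any molecules with the site unoccupied might still bind.

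We should expect the seven-glycan receptor to bind and the eight-glycan receptor to bind much more weakly, probably not detectably. We'll use the seven-glycan form for the assay and treat the other as a likely negative control.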